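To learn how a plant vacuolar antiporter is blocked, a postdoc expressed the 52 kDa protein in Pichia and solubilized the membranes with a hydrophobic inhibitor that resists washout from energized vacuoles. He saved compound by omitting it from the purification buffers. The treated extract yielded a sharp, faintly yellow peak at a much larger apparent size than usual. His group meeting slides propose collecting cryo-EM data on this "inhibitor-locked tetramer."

The most important change is to load the antiporter after purification. Resistance to washout in vacuoles does not guarantee that the compound binds in an extract or stays through the columns. Start with a two-hour incubation on ice at 100 µM, with more inhibitor than protein. Even gradient-stimulated binding may occur in detergent.

The tetramer assignment is also premature. A drug can promote association with a host complex while the final binding site is vacant, and the yellow color hints at another protein's cofactor. Look for additional gel bands and search the peak's peptides against the Pichia proteome.

If a uniform host complex is present, its mass may help align such a small target. In that case, retain the early dose to obtain the particle and use the late dose to fill it. Test the association by colocalization and co-immunoprecipitation, and check any partner-free structure for signs of distortion.

Support for this approach is narrow and reports disagree. Image samples with and without late loading, and build inhibitor only where density warrants it.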